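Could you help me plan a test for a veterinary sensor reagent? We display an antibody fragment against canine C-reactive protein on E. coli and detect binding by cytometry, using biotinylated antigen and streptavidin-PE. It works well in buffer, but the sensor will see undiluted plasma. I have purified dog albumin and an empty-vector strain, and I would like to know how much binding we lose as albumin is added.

Start by making one more strain, displaying an unrelated protein that binds canine C-reactive protein but not dog albumin. Measuring loss against buffer alone could underestimate it, because plasma-like albumin can enhance the staining of antigen-binding cells. Your empty-vector cells would look the same either way. Evidence for this is narrow and may not carry over to E. coli, which the new strain lets you check.

1. Verify that your display tag does not bind albumin.
2. Fix the antigen concentration and test both binders at 0, 30, 150, 300, 450 and 600 µM albumin. Include the empty vector and an irrelevant fragment throughout to catch nonspecific staining.
3. Remove background, normalize to display, and divide each reading by that strain's buffer value.
4. Divide your fragment's result by the new strain's at each concentration. The shortfall below one approximates the loss you asked about.

This estimate has not been validated and presumes equal relative enhancement, so seek comparable antigen occupancy and cross-check with another reference binder. When you move to plasma, establish the reference curve afresh.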